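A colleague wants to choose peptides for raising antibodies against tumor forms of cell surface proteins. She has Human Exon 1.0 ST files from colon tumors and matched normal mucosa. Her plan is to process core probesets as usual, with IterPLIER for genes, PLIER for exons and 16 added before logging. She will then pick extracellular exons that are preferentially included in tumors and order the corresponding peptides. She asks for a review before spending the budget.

Summarize both genes and exons with RMA, with no offset, before choosing any peptide. Her pipeline artificially calls about 95% of significant exons included in down-regulated genes, so her shortlist would favor genes the tumor is turning down. In up-regulated genes, about 90% are called skipped. After reprocessing, she should confirm that the splicing index (exon log2 change minus gene log2 change) correlates with gene change within about 0.1 of zero. Removing the skew does not certify any one exon, so she should order peptides only for isoforms confirmed by RT-PCR.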